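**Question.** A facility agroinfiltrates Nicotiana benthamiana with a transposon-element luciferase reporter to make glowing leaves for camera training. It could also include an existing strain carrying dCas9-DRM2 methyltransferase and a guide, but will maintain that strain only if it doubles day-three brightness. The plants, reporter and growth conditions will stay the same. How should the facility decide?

**Model answer.** Supplementing a system that has its own supply can hide a factor's importance, much as iron in a medium can hide a bacterial mutant's need for manganese, possibly by substituting for it. Here the leaf may methylate the reporter unaided, so establishing whether the element depends on methylation would call for a demethylase.

However, the facility wants only the extra brightness obtainable in these leaves. Any host methylation belongs in that baseline, and a strain that adds nothing is dispensable whatever the reason. Infiltrate opposite leaf halves with and without the strain across several plants, matching reporter dose and total bacterial density. Image on day three, and keep the strain if it reliably doubles the signal.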